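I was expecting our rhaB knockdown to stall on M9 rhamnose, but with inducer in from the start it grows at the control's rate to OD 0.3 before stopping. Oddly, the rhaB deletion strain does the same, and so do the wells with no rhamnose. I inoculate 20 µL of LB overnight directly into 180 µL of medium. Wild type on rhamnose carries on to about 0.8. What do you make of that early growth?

That early growth is almost certainly on carried-over LB. Your wells contain 10% overnight culture, which brings both leftover nutrients and a lot of cells, so reaching 0.3 takes very few doublings. The deletion strain and the wells without rhamnose show that this growth does not depend on rhamnose. Since the knockdown stops where the deletion does while wild type reaches 0.8, it appears to be working well.

For a cleaner curve next time:

1. Include inducer in the preculture, so that repression is established before the cells meet rhamnose.
2. Pellet the cells, wash twice in M9 salts without carbon, and resuspend in the same.
3. Start all strains at an OD600 of about 0.01 to 0.02 in M9 with 0.2% rhamnose and inducer.
4. Keep the deletion, non-targeting and no-rhamnose controls, and read for 24 to 48 hours, since washed cells from LB can lag.

The deletion and no-rhamnose wells should now stay nearly flat. If they still grow appreciably, look for another carbon source in the medium, such as casamino acids or yeast extract. If the lag is inconvenient, preculture in M9 glycerol, which eases the transition without glucose's catabolite repression.

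Your existing run is still useful if you compare each strain's final OD with its own no-rhamnose wells.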